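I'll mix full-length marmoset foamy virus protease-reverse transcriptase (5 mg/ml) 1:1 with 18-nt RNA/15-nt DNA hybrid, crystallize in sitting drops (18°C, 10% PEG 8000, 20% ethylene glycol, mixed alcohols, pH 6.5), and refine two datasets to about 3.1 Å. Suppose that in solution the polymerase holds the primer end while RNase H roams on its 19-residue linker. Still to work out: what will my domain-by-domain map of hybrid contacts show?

My hybrid offers at most 15 base pairs, and the polymerase core will cover most of them. HIV-1 reverse transcriptase needs roughly 18 to span its two active sites, so I have probably left RNase H too little exposed duplex to engage.

What else will the drop do? PEG, ethylene glycol and alcohols alter hydration and favour weak protein contacts, although neither they nor pH 6.5 should dislodge the primer end. With no divalent metal listed, RNA cleavage is a minor worry. The lattice matters much more. A domain roaming on 19 residues can reach several nanometres, and even weak contacts can park it against a neighbouring protein or hybrid. Hybrids stacked end to end could even mimic a longer substrate. Two datasets from the same crystal form would simply repeat that arrangement.

I expect a credible map for the polymerase, with the palm at the primer end, fingers at the template overhang, and thumb and probably connection along the duplex. The protease should contribute little. RNase H will probably be positioned by packing, or disordered, and any hybrid contacts it makes will not establish its working position. I will inspect symmetry mates and linker connectivity before assigning them, then map cleavage on longer hybrids.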